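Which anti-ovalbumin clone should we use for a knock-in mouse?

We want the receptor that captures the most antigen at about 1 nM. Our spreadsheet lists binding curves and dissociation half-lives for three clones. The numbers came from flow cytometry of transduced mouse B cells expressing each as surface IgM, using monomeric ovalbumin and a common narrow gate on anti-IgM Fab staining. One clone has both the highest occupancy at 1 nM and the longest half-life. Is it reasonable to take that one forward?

Curves like yours arise as antigen binds to and leaves receptors in a B cell membrane, with the Fab gate keeping receptor numbers comparable. They therefore measure the property you want. Rankings become doubtful when they are borrowed from soluble antibody, as with SPR on IgG, because close candidates can change places once expressed as receptors. Your values already come from surface IgM at the relevant concentration, and occupancy and retention agree. Take the leading clone forward into your usual signaling and host checks for the knock-in.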